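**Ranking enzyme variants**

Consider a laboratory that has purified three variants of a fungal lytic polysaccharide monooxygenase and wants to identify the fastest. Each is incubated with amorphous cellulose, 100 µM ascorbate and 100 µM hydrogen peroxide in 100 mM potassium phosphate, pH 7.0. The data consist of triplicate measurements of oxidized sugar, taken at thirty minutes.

The telling detail is the combination of phosphate, added peroxide and one late sample. For susceptible LPMOs, phosphate makes copper reduction roughly ten times slower and brings inactivation forward. The ranking may therefore reflect survival rather than speed.

Repeat the reactions in phosphate and MOPS at identical pH and temperature, assessing three properties.

1. **Lifetime.** Record full curves with a peroxide electrode and report total turnover. When consumption stops with peroxide left, add fresh enzyme. A restart indicates inactivation.
2. **Initial rate.** Dilute until the opening slope is resolved, to about 50 nM for fast variants.
3. **Reduction.** Using anaerobic stopped-flow fluorescence, plot the observed rate constant against ascorbate concentration. The slope is k_red.

Slow reduction need not depress cleavage, because one reduction sustains many cycles. It is unlikely to limit turnover while k_red × [ascorbate] greatly exceeds v/n, where v is turnover per enzyme and n, around twenty, is cleavages per reduction.

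Few enzymes have been examined, and sensitivity differs. Test every variant instead of applying a common correction.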